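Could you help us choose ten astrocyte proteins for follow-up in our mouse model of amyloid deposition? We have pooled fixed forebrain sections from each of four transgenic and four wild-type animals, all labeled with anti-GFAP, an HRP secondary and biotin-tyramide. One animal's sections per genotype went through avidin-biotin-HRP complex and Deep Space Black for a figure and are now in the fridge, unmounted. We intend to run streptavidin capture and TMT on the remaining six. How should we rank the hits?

Put the two photographed animals back into the experiment before ranking anything. Your shortlist depends on precise fold changes, and three mice per genotype gives 95% intervals roughly 30% wider than four. Their tissue should still enrich well, probably because hot detergent removes avidin while the biotin stays attached.

First, extract all eight separately by sonication in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, with a full hour at 99 °C afterward. Reduce and alkylate equal amounts of clarified protein, bind to streptavidin at 2% SDS, wash, digest and assign channels at random.

Next, verify that the photographed animals resemble their genotype mates by PCA, heatmap and total signal before normalization. Compare stained-to-unstained log ratios with those between unstained mice. If there is a consistent excess shift, fit log abundance against genotype plus staining, or remove that pair.

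Finally, rank proteins passing your false discovery threshold by effect size. Small staining effects on particular proteins have not been ruled out, so make sure each finalist changes in the same direction among the unstained animals alone.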